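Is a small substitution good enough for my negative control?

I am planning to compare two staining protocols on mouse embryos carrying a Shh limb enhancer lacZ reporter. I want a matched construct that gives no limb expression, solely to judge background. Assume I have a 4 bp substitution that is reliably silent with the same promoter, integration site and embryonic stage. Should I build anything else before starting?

Use the substitution you have. It matches the active construct in length and nearly all of its sequence, and it is silent under your conditions.

More constructs become necessary when someone takes that silence to mean that the site supplies an essential activator. In this enhancer, a site can be intolerant of substitution even though the reporter works with that whole end removed, in all likelihood because the mutated area hampers the rest. Assigning a role then takes a truncation comparison, with inversions and mutations of nearby sites if the answers differ.

You only need to judge background, and any route to a reliably inactive enhancer serves that purpose. Indeed, a truncation could be a worse control, since it may retain limb expression.

Process active and mutant embryos together under each protocol, matching stage, fixation and development time. Confirm that the unstained embryos carry the transgene, and describe the construct as an inactive enhancer control in your methods. No further cloning is needed, so start the staining comparison.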